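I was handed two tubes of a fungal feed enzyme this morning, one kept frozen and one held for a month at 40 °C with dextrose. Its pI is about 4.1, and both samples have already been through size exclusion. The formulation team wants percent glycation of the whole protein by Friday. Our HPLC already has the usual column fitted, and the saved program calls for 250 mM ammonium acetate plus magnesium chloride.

My instinct is to keep the salt, since enzyme and boronate ligand are both negative. But salt can also make unglycated enzyme stick, and I would count that as glycation. I'll start with magnesium-free 100 mM ammonium acetate at pH 8.6, which should still catch most glycated molecules. Then I'll minimize the frozen sample's binding by cutting salt, stopping before repeat injections disagree. I'll elute with 400 mM sorbitol, confirm that more adds nothing, and report bound over total area for each tube. Only one enzyme underpins these numbers, so I'll check both peaks by mass spectrometry.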